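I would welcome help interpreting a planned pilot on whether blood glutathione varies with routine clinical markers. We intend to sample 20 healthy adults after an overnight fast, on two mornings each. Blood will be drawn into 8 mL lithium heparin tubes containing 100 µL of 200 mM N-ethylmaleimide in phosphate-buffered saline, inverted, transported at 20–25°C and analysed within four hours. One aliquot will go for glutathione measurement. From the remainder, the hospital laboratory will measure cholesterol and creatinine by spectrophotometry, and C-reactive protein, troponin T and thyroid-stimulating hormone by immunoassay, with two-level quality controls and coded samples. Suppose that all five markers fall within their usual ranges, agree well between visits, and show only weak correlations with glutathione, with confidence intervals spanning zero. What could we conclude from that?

The additive deserves consideration because N-ethylmaleimide alkylates thiols and could affect assay enzymes, which ordinary quality controls would not reveal. Its final concentration is about 2.5 mM, and much of that will be consumed by glutathione, haemoglobin and albumin. The remainder is diluted substantially in the chemistry reagents, while antibodies depend mainly on disulfides, which it does not attack. Hiding a strong correlation would require substantial distortion that differs between people, and that is unlikely here. The added liquid dilutes plasma by only about 2%, almost uniformly.

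The larger limitation is the information available from 20 healthy people. A correlation near zero has a 95% confidence interval of roughly −0.44 to +0.44. Second visits improve each person's estimate but do not create 40 independent participants. Healthy ranges are also narrow, and troponin T and C-reactive protein may lie near their measurement limits, weakening any observable relationship.

The results would show that the five markers are repeatable and plausible under this collection protocol, and that the pilot found no evidence of association with glutathione. Provided glutathione is itself repeatable between visits, strong linear relationships in similar healthy adults would be unlikely, while weak or moderate ones, and relationships in disease, would remain open. There is no particular reason to blame N-ethylmaleimide for the null result. Paired additive-free tubes would be needed only to claim formally that the two collection methods are interchangeable.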